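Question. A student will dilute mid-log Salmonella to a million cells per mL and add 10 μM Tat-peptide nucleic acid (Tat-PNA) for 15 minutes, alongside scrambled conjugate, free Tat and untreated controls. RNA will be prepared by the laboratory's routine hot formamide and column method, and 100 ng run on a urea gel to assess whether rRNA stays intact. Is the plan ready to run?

Model answer. The familiar objection, that an effect might not be sequence-specific, is already met by the scrambled control.

The weakness is that the method earned its routine status on material lacking the test agent. An agent can affect the outcome of sample processing as well as the organism, and the final measurement does not distinguish the two.

Under these conditions, both Tat conjugates yield sharply displaced 23S and 16S bands after hot formamide, in spite of the column. Milder lysis with the same column yields normal bands, so the student could wrongly report that rRNA is altered in the cell. The mechanism is unknown. The shift is not reported with free Tat or with 5 μM conjugates of the KFF and RXR carriers, so none of these can certify the method.

The lysis should be changed first. After 10 minutes in RNAprotect Bacteria, pellet the cells and incubate them for 5 minutes at room temperature in TE, pH 8.0, with 0.5 mg/mL lysozyme. Add 3.5 volumes of RLT, adjust to 60% ethanol, and purify on miRNeasy columns. Check RNA from each intact conjugate against untreated RNA, and investigate any mismatch by splitting that culture between lysis methods.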